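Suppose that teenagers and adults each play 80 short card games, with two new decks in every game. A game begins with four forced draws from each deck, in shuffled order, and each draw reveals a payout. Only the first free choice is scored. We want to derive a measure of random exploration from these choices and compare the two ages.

Lower-value choices become ambiguous after a reversal, when an old favourite's value falls below its rival's and habitual repeats count as exploration. Here the decks are new and equally sampled, so the scored choice has no old favourite behind it.

The forced draws give observed means m₁ and m₂. A player who always exploits takes the larger, so departures estimate random exploration. Excluding ties, calculate E = first free choices of the lower-mean deck ÷ games scored. Compute E for each player and compare the age groups' means with a confidence interval.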